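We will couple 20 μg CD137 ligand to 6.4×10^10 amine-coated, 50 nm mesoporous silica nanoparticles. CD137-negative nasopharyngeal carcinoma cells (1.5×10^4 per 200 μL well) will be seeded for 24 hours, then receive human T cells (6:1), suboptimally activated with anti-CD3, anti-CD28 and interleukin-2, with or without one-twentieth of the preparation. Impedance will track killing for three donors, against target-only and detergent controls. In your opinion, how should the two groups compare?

CD137 appears on activated T cells, and ligand arrayed on particles clusters it, strengthening a suboptimal stimulus. Impedance falls as adherent tumour cells die and detach.

Could the silica itself add killing? Each well receives 3.2×10^9 particles, at roughly 10^-16 g each, giving about 1–2 μg/mL. Toxicity from aminated mesoporous silica generally needs tens of μg/mL or more, so it is unlikely to contribute appreciably. The targets also lack CD137, so the ligand should act through the T cells.

Wells with ligand particles should therefore show a faster, deeper fall in normalised impedance than wells with T cells alone, probably emerging over one to three days. Compare within donors, since the gain will vary.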